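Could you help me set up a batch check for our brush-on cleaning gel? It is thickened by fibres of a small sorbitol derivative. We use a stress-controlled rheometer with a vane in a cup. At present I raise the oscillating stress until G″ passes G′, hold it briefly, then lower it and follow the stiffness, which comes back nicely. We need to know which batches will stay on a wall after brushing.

Build the check around the strain actually reached. Stopping just past the crossover may leave much of the network available to reconnect. Even at 100%, a fibrous gel can flow and heal well, yet remain badly weakened after the larger deformations of brushing. Using a vane does not change that.

First, select strain-targeted oscillation, or adjust the stress while monitoring measured strain. A fixed stress will deform different batches by different amounts.

Next, obtain a stable G′₀ at 1 Hz in the linear region. Run seven 3-minute bursts, evenly spaced from 100% to 700%, following each with 30 minutes of low-strain monitoring. Score each as 100 × G′ after rest / G′₀.

For routine checks, use fresh cups at 100%, at 700% and wherever recovery roughly halved. Cycle each three times through 10 minutes of breaking and 50 of rest. Record all scores, but judge batches chiefly at 700%.

Vane strains are nominal, and support for that particular limit is slight, so compare your ranking with brushed patches. Also check that no cavity forms around the blades.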